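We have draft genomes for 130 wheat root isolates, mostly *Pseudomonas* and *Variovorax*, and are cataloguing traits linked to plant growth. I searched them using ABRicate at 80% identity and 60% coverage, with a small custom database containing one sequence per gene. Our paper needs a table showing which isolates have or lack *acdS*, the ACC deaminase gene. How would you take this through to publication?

Test the search on a known *acdS* carrier from each species, and confirm the calls by annotation, before writing that any isolate lacks the gene. Your single reference may be too different from some species' versions to reach 80% identity. Whole groups could then appear negative, however complete their genomes are.

This kind of failure can be total. ABRicate with VFDB at your thresholds can miss *ail* in every *Yersinia enterocolitica* carrier, although it detects other virulence genes and *Y. pseudotuberculosis ail*. Success with other genes, or with a neighbouring species, therefore cannot vouch for a negative. That evidence concerns one gene and one database version, and divergence is only the likely cause. Your own controls will show whether *acdS* is affected.

1. Trace your *acdS* entry to its source species and compare that with the species in your collection.
2. Obtain a genome of an independently established carrier for each species, and screen it exactly as you did your isolates. Spend most of your effort here. Wherever the control is missed, set aside that species' negatives. Where no control exists, say that the search is unvalidated.
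3. Annotate every assembly, for example with Bakta, and collect the possible ACC deaminase genes. Adding verified same-species references to your database provides another way to search.
4. Align each candidate to the appropriate reference. Product names alone are unreliable, because relatives such as D-cysteine desulfhydrase can be confused with ACC deaminase. Place your cutoffs where they divide known carriers from non-carriers, since lowering them blindly may admit those relatives.
5. Compare the calls with your strain typing. Look again at any negative whose closest relatives are carriers.
6. Mark each isolate as present, not detected by a validated search, or undetermined. Publish the confirmed totals with your methods, reference accessions, database version, thresholds and control results.

If the expanded database passes its controls and agrees with the checked annotations, it may be sufficient for future isolates of those species.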